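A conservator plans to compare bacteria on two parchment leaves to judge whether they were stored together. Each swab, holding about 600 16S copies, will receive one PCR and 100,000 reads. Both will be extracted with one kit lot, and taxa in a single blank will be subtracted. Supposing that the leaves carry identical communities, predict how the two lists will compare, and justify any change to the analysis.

Model answer: Shallow sequencing can make identical communities look different, but here reads outnumber starting molecules more than a hundredfold. The weakness is that three separate draws from a common stock are assumed to have the same contents. Components present at about one particle per draw are distributed by luck, so even perfectly handled draws disagree.

Here the stock is the reagents, and the draws are the two swab reactions and the blank. Subtraction removes the dominant contaminants, which the leaves would have shared, and spares many that entered only one reaction. Each leaf will therefore seem to have bacteria of its own, and the conservator may wrongly infer separate storage.

A taxon's absence from the blank does not place it on the parchment, because minor contaminants occur at one copy per PCR or fewer. The conservator should divide a blank into about five PCRs and look for a shared dominant contaminant. If there is one, its abundance in each swab, C, sets that swab's thresholds. Taxa above C are accepted, those under 0.2 × C are dropped, and those between are likely only if absent from every blank. Otherwise, each swab needs replicate PCRs, and only reproducible taxa unexplained by controls should enter the comparison.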